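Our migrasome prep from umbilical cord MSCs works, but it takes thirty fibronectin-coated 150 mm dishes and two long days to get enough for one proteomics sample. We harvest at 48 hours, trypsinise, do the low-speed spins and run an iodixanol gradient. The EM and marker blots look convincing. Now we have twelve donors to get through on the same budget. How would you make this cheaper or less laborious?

I would shrink the proteomics input first. With SP3 or a similar low-input digestion and DIA acquisition, 1 to 5 µg of protein is usually ample. Ask your facility what it needs, then submit a fifth and a tenth of an existing prep. If coverage holds, three to six dishes per donor may do.

Keep the gradient, since crude pellets carry debris that could masquerade as donor differences, but use smaller tubes and low-binding plastics. You could then process four donors together, balancing any comparison groups across batches.

Fibronectin is the next saving. Compare your usual coating with 1, 2 and 5 µg/mL in small wells at 24 and 48 hours, and use the lowest that preserves migrasome counts. Include poly-L-lysine at 5 µg/cm², which is cheaper and can give more migrasomes on bone marrow MSCs, whose edges form them by retracting without migration. Cord cells may differ and cargo could change, so check recovery and markers, then use one coating throughout.

Reserve EM for two or three representative donors, and freeze the washed pellets to digest all twelve together.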